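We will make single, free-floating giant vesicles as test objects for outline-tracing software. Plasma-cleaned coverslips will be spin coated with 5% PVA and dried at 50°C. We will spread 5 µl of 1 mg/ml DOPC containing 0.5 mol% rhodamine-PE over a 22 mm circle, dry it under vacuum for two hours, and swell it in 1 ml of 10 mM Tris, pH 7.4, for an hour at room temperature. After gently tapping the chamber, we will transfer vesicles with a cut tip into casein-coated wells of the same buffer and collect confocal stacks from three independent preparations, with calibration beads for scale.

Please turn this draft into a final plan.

The growth conditions look workable. DOPC is fluid at room temperature, two hours under vacuum should remove the solvent, and 5 µg over that circle amounts to three or four bilayers, a lean film but enough for a modest harvest. Some PVA may end up in the membranes, which would matter for measuring their mechanics but hardly affects a fluorescent outline. Casein should prevent rupture on the glass.

My concern is having the same dilute Tris inside and outside. The familiar routine of pipetting giant vesicles into a well and imaging near the bottom works because they are usually filled with sucrose and sink through a lighter glucose solution. These will have almost no excess weight, so a small harvest is likely to stay scattered through millimetres of liquid, much of it beyond the reach of a high-aperture objective.

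Those you find will also move. A vesicle 10 µm across diffuses roughly 1 to 2 µm along each axis during a 30-second stack, before any convection. Single fast frames might look fine, but the stack could be sheared or ragged, and you could not tell tracing errors from displacement between slices. The beads only establish scale, and all three preparations would share the problem. Tethering would hold the vesicles still, but they would no longer be free. A mild density difference should bring them to the floor unattached and reduce their movement, although the largest may flatten slightly.

For the final plan, prepare the films as drafted and swell for an hour in 1 ml of 10 mM Tris, pH 7.4, containing 100 mM sucrose. Tap, then transfer with a cut tip into casein-coated wells holding about five volumes of the same Tris with glucose at matched osmolarity. Let the covered wells settle for 30 to 60 minutes, then collect stacks of isolated vesicles, keeping each to a few seconds because sideways diffusion will persist. Keep the three preparations and bead calibration.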